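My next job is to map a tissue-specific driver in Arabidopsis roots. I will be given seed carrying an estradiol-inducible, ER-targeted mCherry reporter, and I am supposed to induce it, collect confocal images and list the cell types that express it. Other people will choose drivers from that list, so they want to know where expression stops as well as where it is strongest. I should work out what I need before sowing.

The detail that catches my eye is that ER-mCherry is being asked to mark an edge. Induced in root cells, this reporter gives their neighbors a weak nuclear and cytoplasmic halo that fades with distance. If I list every red cell, I may overstate the domain. The halo is known for one inducible cassette in several root tissues, so I should look for it in mine. Free mCherry moving between cells seems likely, but that remains a hypothesis, as does any account of how it becomes free.

My main request will be ER-targeted CFP under the same promoter. When the two are induced together, CFP is detected only in source cells, although their sensitivities may differ. I will give 10 μM β-estradiol for 24 hours and keep a line with unmistakable CFP in the source cells. A good red signal is no guarantee, because some lines show no detectable CFP.

I also need wild type on the microscope at the same settings. Anything matching it is background. I must remember that the meristem's own fluorescence in the CFP channel could hide faint expression.

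While I only have mCherry, I can take thin sections through the nuclei of dim cells, stepping away from the source and exposing for the dim cells. I will drop those that look like wild type. A clear ER network or ring around the nucleus counts even with some nuclear signal, allowing for protein inherited through division. Purely diffuse nuclear and cytoplasmic signal stays unassigned. That can show me a halo, but cannot explain it or rule out very weak expression.

Removing mCherry's internal start codon is tempting, but it is not an established fix, and I would have to repeat the check. I will build the CFP line and list every cell type with clear ER signal above background, expected or otherwise.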